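Making test conditions identical does not make living samples identical, because states acquired beforehand take time to fade.

Probiotic E. coli are screened for safety by exposure to blood serum. A strain that is killed after growing in rich broth may multiply after growing in glucose minimal medium. The mechanism is unknown, but the choice of broth can reverse the verdict.

Acinetobacter baumannii lays down more biofilm on glass when taken from a still culture than from a shaken one, despite equal starting density. Signals between cells probably build up without shaking. In both cases, preparation decides part of the result.

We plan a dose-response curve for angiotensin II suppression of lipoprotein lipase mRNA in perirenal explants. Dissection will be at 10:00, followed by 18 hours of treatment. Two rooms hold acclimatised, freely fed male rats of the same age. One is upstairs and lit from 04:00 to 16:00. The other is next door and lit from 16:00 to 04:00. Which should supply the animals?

A common procedure is again being applied to cells with different histories, which they may retain.

| Part | Serum test | Biofilm test | Fat explants |
|---|---|---|---|
| History | Growth medium | Shaking | Lighting phase |
| Matched step | Serum exposure | Dilution | Hormone treatment |
| Misleading result | Apparent safety | Weak baseline | Flat curve |

The bacteria suggest what to examine, but cannot identify the better room. That depends on a particular finding, so far thinly supported. Fat from fed males responds when collected 6 or 12 hours after lights-on, but not at lights-on or mid-dark. Daily variation in the signalling protein phospholipase C β4 is the probable explanation.

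Use the upstairs rats, for which 10:00 is six hours after lights-on. Those next door will be at mid-dark, and recent eating will not make their fat responsive. Provide chow during transport, dissect promptly, and give each rat's tissue both vehicle and a 1 µM reference dose.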